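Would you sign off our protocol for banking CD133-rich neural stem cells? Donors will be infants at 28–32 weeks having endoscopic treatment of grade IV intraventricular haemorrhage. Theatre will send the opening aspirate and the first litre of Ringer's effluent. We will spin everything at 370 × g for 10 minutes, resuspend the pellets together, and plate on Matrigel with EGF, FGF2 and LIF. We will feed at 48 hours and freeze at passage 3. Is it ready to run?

People often worry that cells from older babies may lose CD133 in culture, but your donors are well within the preterm range where this method works.

The step I'd question is the merging of an initial sample with the rinse that follows it. If the wanted material has accumulated in standing liquid, the opening sample takes the best of it. Adding washes then contributes relatively more of everything else, and centrifugation removes the extra liquid without restoring the proportions.

In your protocol, the aspirate probably holds the stem cells shed since the bleed, though this explanation hasn't been tested. Grown separately, initial CSF reaches about 60% CD133-positive cells by passage 3, while effluent reaches about 25%. The evidence is from one centre and donors vary a lot, but your mixture would probably give a less pure bank than the aspirate would have.

Make one change before starting: establish the bank from the first, undiluted draw only. Have the surgeon fill a 50 mL syringe from the outflow channel, using minimal suction, before Ringer's solution enters. Cap it, mark it as the first draw, and give it its own tube and plate. Effluent contains some stem-like cells, so you may keep it as a separately labelled backup culture. Your spin, feeding and freezing schedule can stay as written.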